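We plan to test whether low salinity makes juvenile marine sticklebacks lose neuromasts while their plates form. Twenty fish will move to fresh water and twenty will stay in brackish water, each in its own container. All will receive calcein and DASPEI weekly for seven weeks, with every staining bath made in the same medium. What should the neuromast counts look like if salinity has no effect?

Most people would worry that salt alters dye uptake during the bath, but your common staining medium removes that difference. I would look instead at the fact that each count comes from an animal carrying the history of all its previous counts. When a method can affect its own later performance, something that stops showing up has not necessarily gone.

Biologically, a completely plated population should start with about one neuromast per segment, then add others above and below as plates form. Each plate's original neuromast normally disappears from view. However, repeated DASPEI is reported to make labelling unreliable, so your later counts could fall short in both groups, with new organs appearing late and old ones seeming to vanish. You could mistake that for normal development or for damage from fresh water. The cause, size and onset are unknown, so I cannot give you an expected curve or promise that the error cancels between treatments.

Use separate fish for the two measurements. Follow plates in one cohort per salinity with 0.2% calcein for 10 minutes weekly. Rear additional fish so that you can sample about four new ones per treatment each week. Stain those with calcein, then a day or two later with 0.025% DASPEI for 15 minutes, and retire them after imaging.

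Not every lab sees the problem, so check it with some restained fish alongside. Compare them with stage-matched siblings on their first exposure throughout the seven weeks, and base the salinity comparison on first exposures.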